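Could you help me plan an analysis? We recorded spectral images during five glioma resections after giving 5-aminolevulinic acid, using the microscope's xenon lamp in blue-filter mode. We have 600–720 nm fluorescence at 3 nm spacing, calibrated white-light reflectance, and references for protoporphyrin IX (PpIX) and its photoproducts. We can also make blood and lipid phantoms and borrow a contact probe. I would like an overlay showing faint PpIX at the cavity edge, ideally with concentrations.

Your most important choice is to let the fitted background rise as well as fall. Autofluorescence declines across your window, which makes a non-increasing baseline tempting. But some xenon light passes the blue filter and reflects from the cavity. It grows toward longer wavelengths, can dominate the background, and remains after dark and response corrections.

1. At every pixel, fit F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, with Pₖ your photoproduct references. Constrain only a and cₖ to be nonnegative. **Put no sign restriction on b₁.**

2. Examine residuals from blank phantoms, normal brain and specular highlights. A line is practical, though not proven best. Introduce curvature or a measured leakage spectrum only for remaining systematic patterns.

3. Add known PpIX signals to your blanks and refit with both baselines. Expect the restricted one to inflate uncertainty and probably understate the faint signal you care about. That underestimate is reasoned rather than measured, so find its size yourself.

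4. Calculate the covariance s²(AᵀA)⁻¹ from the residual variance s² and design matrix A. Multiply the standard error of a by the two-sided 99.99% Student's t value to get h. Set opacity to max(0, 1 − h/a), making pixels with zero a transparent. Avoid a single concentration threshold, since bloody regions can need over ten times more PpIX for detection.

5. To obtain concentrations, divide fluorescence by Rx·Rm^p, where Rx is reflectance at 465–485 nm and Rm is reflectance at 625–645 nm. Calibrate the exponent, correction-factor limits and scale on phantoms spanning realistic absorption and scattering. Don't rely on this below roughly 1% blood.

6. Test a dilution series against matched blanks, demanding a contrast-to-noise ratio above three, and compare with the probe.

Experience with this approach is narrow, and whether a coloured pixel means tumour still needs checking against histology.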